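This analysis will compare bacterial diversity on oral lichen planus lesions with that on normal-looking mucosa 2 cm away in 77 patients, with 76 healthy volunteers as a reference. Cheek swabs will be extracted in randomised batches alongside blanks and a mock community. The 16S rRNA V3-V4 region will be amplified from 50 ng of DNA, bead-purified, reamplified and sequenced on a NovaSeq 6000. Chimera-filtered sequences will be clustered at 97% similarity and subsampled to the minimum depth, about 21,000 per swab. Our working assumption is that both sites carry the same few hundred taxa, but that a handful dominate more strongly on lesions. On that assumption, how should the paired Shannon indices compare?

The Shannon index reflects both the number of taxa and the evenness of their abundances. With the same taxa at both sites, the comparison depends on evenness, and concentrating more reads in a handful of dominant taxa lowers the index. As a rough illustration, if five equally abundant taxa rise from 40% to 60% of a community, with the remainder spread evenly over 295 others, the index falls from about 4.7 to 3.9 in natural-log units.

One concern is that 21,000 sequences might undersample the community. At that depth, however, a taxon at 0.1% yields about 21 reads, and one at 0.01% about two. The taxa that are missed contribute very little to the index. The downward bias is approximately the number of taxa divided by twice the read count, or about 0.007 for 300 taxa, and perhaps somewhat more with a long rare tail. Equal subsampling also makes that bias similar within each pair. It could matter for differences of around a hundredth, but appreciable dominance would produce differences of tenths.

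Another concern is that inflamed lesions may shed more human DNA, leaving less bacterial template in the 50 ng input and allowing reagent contaminants to inflate diversity. Even at only 1% bacterial DNA, though, the reaction would contain roughly 100,000 or more bacterial genomes, comfortably above typical reagent background. The blanks would reveal an exception, and the mock community would show serious distortion from the two amplification rounds.

On the stated assumption, the Shannon index should be lower on lesions than on the same patients' normal-looking mucosa, giving a negative average lesion-minus-normal difference, although not necessarily in every patient. That would reflect reduced evenness without requiring any true loss of taxa. The healthy volunteers provide context but do not alter this paired prediction.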